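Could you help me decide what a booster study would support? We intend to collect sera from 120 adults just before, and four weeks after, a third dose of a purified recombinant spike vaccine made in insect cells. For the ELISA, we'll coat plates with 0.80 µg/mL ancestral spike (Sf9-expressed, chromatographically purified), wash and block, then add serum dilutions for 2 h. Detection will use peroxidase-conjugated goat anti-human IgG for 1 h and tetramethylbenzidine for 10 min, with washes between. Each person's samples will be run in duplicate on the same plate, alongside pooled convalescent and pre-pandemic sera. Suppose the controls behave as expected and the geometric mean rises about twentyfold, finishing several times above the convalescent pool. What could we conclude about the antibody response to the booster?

You could conclude that the booster produced a strong rise in circulating IgG that binds ancestral spike, about twentyfold at four weeks, to a level several times that of your convalescent pool.

The design supports that well. Each person is their own baseline, running paired samples on one plate removes plate differences from the fold change, and 120 pairs should give a reasonably tight estimate. Report the geometric mean fold rise with a confidence interval calculated from the paired log ratios, the geometric means at both visits, and the proportion of participants with at least a fourfold rise. Use dilutions within the assay's working range, since the later sera will need to be diluted considerably further.

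Because both vaccine and coating antigen come from insect cells, I did consider whether antibodies to host proteins or insect glycans could be counted as anti-spike IgG. Pre-pandemic sera would not reveal these if vaccination induced them. To explain your result, however, they would have to supply most of a signal several times stronger than that of convalescent serum. Both preparations are purified, so host proteins are a small part of the dose and a small part of an already light coating. Sf9 glycans are mostly short mannose-rich structures, with little or none of the core α1,3-fucose that makes some insect glycoproteins strongly antigenic. Meanwhile, spike is the dominant antigen in people already primed twice against it. Any such contribution should be minor beside a twentyfold rise and would not alter the conclusion.

The result describes binding antibody near its peak, so neutralisation, variant coverage, durability and clinical protection are separate questions, and the convalescent pool serves as a benchmark rather than a protective threshold. You can fairly state that the third dose was strongly immunogenic and substantially boosted anti-spike IgG in these adults.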